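Slight slowing on a new button-press sequence is easily misread as showing that people barely learned the old one. Yet they start adapting within a few repetitions, so the block average probably understates the initial disruption. In general, a category named at its start can contain very different behaviour by its end.

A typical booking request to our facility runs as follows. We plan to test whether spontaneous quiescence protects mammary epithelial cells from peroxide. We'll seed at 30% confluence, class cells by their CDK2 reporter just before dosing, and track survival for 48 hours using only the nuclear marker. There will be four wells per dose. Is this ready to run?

The cycling label, like the block, covers a period of change, and averaging changed with unchanged members blunts a contrast. Oxidative stress moves cycling cells into quiescence, where they survive better. They lift their group's survival as adapted responses quicken the block average, so real protection could be missed.

Cells switch individually, so an early time window won't separate them. Please keep the CDK2 channel on throughout, imaging every 12 minutes and starting 16–24 hours before dosing. Draw separate survival curves for already quiescent, converting and persistently cycling lineages, ignoring reporter drops just before death. Add p21-knockout cells, which lack spontaneous quiescence, with peroxide and vehicle. Protection predicts that they will fare worse under stress, beyond any baseline difference.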